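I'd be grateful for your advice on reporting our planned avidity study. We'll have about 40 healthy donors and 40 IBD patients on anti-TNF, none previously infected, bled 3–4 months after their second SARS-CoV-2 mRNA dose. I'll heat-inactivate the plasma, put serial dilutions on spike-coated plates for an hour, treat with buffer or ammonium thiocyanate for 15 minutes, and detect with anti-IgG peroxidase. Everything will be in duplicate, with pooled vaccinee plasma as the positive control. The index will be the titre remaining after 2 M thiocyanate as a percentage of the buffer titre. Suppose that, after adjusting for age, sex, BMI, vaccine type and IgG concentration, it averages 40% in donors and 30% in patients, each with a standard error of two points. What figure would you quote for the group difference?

Your groups differ by 10 percentage points, and with independent standard errors of two points, the standard error of that difference is about 2.8. The question is whether anything besides binding strength could produce that gap.

Patients on anti-TNF may well have less anti-spike antibody, which can distort an index based on absorbance at one dilution. Your ratio of titres largely cancels concentration, however, and you also adjust for IgG. Provided the treated and buffer titres both fall within the dilution series, a residual bias of ten points is unlikely.

Thiocyanate can also disturb the coated spike, and resistance to it depends partly on the epitope recognised. Both groups face the same antigen and treatment, so this affects the absolute index much more than the comparison. It does mean that the result describes thiocyanate-resistant binding and cannot be converted into an affinity constant.

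I would quote an adjusted avidity index 10 percentage points lower in patients, 30% versus 40%, with a 95% confidence interval of roughly 4 to 16 points, taking the final interval from your model's group coefficient. You can add that this is a 25% relative reduction in the index at 2 M thiocyanate. Describe it as the difference between anti-TNF-treated IBD patients and healthy donors, since those two groups do not separate the drug from the disease.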